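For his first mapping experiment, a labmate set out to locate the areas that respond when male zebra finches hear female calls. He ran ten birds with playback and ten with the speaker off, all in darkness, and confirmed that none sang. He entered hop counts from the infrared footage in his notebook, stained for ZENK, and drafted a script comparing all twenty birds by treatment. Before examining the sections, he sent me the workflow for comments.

The most useful measurement never reaches his script. Those hop counts should determine which birds are compared. Playback can excite finches into hopping in complete darkness, and the resulting ZENK around the song nuclei would be credited to hearing.

I asked him to have the footage rescored blind, adding steps, wing movements and the hour before each session. He should choose a stillness threshold from resting controls now, then compare only awake, silent birds that meet it, whichever treatment they received. Regions elevated in those listeners are hearing-responsive. Regions elevated only in the separately analyzed movers are movement-associated. Labeling in the anterior striatum or cerebellar lobule VI of a retained bird warrants another viewing.

Ten playback birds may well be too few. With song, expect to lose about half or more, but that is a tentative guide and calls may differ. He should divide the number he needs by his own passing fraction and run the shortfall. His report should list exclusions and note that selecting quiet sitters may favor weak responders.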